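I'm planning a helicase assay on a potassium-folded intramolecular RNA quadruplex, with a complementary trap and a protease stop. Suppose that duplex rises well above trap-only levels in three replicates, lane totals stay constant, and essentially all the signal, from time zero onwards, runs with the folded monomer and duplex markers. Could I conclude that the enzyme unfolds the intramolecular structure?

Best answer: People will ask whether the new band is just protein-bound RNA, but your protease stop deals with that. The more interesting question is whether a common product is being credited to only one of its suppliers, which would exaggerate that supplier's role. Cartilage screens suffer from this when dye inside cells is counted as deposited matrix. In trapping assays, an intermolecular quadruplex can furnish the duplex while the monomer never opens.

To do so, however, it must be present in a meaningful amount, normally as a slower band. In your scenario, monomer and duplex account for the lane at every time, so the gain in one is the loss of the other.

So yes, you could. Plot duplex/(duplex + monomer) against time beside the trap-only curve, and report the apparent unfolding rate as usual.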